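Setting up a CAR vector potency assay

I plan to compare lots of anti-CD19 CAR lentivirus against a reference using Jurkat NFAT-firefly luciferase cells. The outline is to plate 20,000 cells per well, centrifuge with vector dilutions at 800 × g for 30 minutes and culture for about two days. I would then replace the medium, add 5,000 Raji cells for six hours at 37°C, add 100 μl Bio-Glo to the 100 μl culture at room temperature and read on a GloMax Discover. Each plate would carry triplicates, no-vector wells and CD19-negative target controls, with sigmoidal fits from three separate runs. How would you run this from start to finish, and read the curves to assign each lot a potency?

The signal should rise with dose as more Jurkats express the CAR and engage Raji cells, then level off. An artificial plateau from the detector or substrate is worth considering, but the GloMax Discover is linear over many orders of magnitude, and Bio-Glo supplies luciferin in large excess. Tens of thousands of reporter cells are very unlikely to exhaust either. Saturation of transduction and the limited number of targets are much likelier ceilings, and both apply equally to every lot. Tonic CAR signalling could add light at high doses, but the CD19-negative wells measure it directly.

The assay can therefore run as outlined. Prepare eight to ten two- or threefold dilutions spanning both plateaus, with the reference on every plate and consistent cell passage. Spin, culture for two days, and change the medium after pelleting so that cells are not lost. Add Raji cells for six hours, equilibrate the plate to room temperature for about 15 minutes, add Bio-Glo, and read in white plates after a fixed wait of about ten minutes.

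Fit four-parameter logistic curves against log vector volume, confirming low control signals and equivalent slopes and asymptotes. For parallel curves, fit those parameters jointly and calculate relative potency as the reference EC50 divided by the lot EC50. A lot needing twice the volume thus has 50% potency. Report the geometric mean of the three runs with a confidence interval calculated on the log scale, and investigate any nonparallel lot before assigning it a value.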